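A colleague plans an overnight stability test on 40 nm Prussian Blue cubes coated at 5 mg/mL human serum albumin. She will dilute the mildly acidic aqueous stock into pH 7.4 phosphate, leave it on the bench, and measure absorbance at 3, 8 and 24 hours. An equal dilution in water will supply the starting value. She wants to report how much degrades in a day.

Her result would show about a third gone when the day's decline is nearer a sixth. On entering this phosphate, these particles lose roughly a fifth of their peak height in seconds, and the peak moves to shorter wavelengths. A reversible acid-base change is responsible, yet comparison with water would score it as degradation. The plan needs one amendment. She should measure the phosphate sample at 690 nm as soon as it is mixed, hold its pH steady, and report percent remaining as 100 × later absorbance / that first absorbance.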